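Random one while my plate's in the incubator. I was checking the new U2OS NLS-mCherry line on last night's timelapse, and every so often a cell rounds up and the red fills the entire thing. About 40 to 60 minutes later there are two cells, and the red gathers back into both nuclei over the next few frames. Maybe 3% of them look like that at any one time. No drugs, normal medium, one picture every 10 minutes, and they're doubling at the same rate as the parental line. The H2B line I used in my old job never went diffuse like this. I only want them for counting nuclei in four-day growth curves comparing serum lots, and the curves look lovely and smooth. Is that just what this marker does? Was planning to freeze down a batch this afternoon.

Yes, that's normal mitosis, so go ahead and freeze them. NLS-mCherry is soluble, so it spreads through the cell when the nuclear envelope breaks down and is imported again once the daughter nuclei form. H2B stays bound to chromosomes, which is why your old line never did this. Both the timing and the 3% are what you'd expect for happily dividing U2OS.

Your software may briefly miss those cells, but such a small, fairly steady undercount won't meaningfully affect doubling times. Just keep the same counting settings across serum lots.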